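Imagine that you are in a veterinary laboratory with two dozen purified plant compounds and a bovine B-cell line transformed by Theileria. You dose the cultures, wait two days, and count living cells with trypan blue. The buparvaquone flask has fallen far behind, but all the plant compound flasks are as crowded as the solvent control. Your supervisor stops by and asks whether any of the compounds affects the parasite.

Most of us would answer no, reasoning that these cells need Theileria to proliferate, so thriving cells must contain thriving parasites. But a compound can rival buparvaquone at lowering parasite load while the B cells divide on schedule for days. Each cell starts with many parasite nuclei, and perhaps it can spare a good share of them, though that has not been proved. Counting the flasks more carefully will never reveal the loss.

So tell your supervisor that growth is normal and you have yet to measure the parasite. Then take every compound to the microscope, together with the solvent and buparvaquone controls. Use DAPI and a parasite nuclear marker such as H3K18me1, and count the parasite nuclei in each cell. You want at least fifty cells per condition, in three experiments.

Your measure of activity is one minus the ratio of treated to control nuclei per cell. A drop well outside control variation, say three standard deviations, makes a hit, however crowded the flask. You can only call a compound inactive after looking inside the cells.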